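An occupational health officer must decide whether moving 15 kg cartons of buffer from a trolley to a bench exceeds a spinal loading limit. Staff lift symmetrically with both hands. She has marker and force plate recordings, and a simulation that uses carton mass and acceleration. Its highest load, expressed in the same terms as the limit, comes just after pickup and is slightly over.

**Does this establish a breach?**

No. Mass-based hand forces ignore lingering surface support. Peaks in handling's outer quarters tend to run high, by up to roughly 25%, and shift towards pickup or placement.

**What should she inspect first?**

The maximum vertical pelvis residual, the simulation's artificial balancing force, should be below 5% of peak net external force. Whole-lift averages can mask spikes.

**Can she discount the peak and approve the task?**

No. The bias varies and laboratories report conflicting findings. She should rerun the simulation with measured hand forces before ruling.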